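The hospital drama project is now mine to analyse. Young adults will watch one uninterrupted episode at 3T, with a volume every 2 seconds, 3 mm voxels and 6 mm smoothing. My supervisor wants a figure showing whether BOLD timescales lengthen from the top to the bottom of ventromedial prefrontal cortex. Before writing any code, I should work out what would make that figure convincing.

Each voxel's series will mix neurally driven blood changes with physiological and scanner fluctuations, and its autocorrelation will reflect the whole mixture. Toward the sinuses, signal also weakens. If that merely added white noise, decay would shorten. But in this sort of experiment, lower temporal signal-to-noise ratio (tSNR) tends to go with longer decay, so my gradient could follow signal quality. Since other labs' results are mixed, I need to see our own relation.

I'll take tSNR as the pre-denoising mean over the temporal standard deviation. For decay, I'll fit a·exp(−bt) + c to 100 seconds of autocorrelation lags and find where it reaches 0.1, flagging failures. Then I'll plot one against the other for each viewer.

If the plots consistently slope downward, I'll regress decay on tSNR and add a residual map to the figure. That won't tell me whether artifact or slower cortex is responsible, and it might flatten a real gradient. I'll show both panels and claim the gradient only if it appears in each.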